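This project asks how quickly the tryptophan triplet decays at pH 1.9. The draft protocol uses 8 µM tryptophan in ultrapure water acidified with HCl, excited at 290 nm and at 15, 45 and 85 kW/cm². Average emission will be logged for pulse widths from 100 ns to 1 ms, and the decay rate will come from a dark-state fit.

Add 40 mM HEPES, titrated to pH 1.9, before collecting any curves for fitting. With HCl alone, fluorescence grows between about 0.5 and 10 µs, probably through light-driven changes in protonation. This overlaps the triplet relaxation at 1–3 µs, so the fit would shrink or miss the triplet. Although HEPES is far outside its normal range here, it accelerates proton exchange roughly fortyfold and makes the growth negligible. Verify this at 85 kW/cm² by stepping from 0 to 40 mM, and proceed once the highest concentrations give matching shapes.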